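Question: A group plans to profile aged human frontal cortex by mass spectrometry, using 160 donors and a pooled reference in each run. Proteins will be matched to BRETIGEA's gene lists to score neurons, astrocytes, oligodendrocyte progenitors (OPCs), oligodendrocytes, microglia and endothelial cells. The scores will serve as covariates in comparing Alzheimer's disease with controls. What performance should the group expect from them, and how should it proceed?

Model answer: The plan carries sets of indicators into a new kind of data and collapses each into one value. Collapsing succeeds numerically even if the members are nearly independent. The value then says more about which members were included than about the quantity named.

For cortical RNA, BRETIGEA's OPC markers show this weakness, with median pairwise correlations near 0.1 and unstable estimates, while the other types reach roughly 0.4–0.8. As the cause is unknown and proteins need not follow transcripts, OPCs are the leading suspect here, but failure is not certain. An unreliable score would give false assurance of adjustment, with no predictable direction of error.

The group should provisionally adjust for the other five types and test all six in the protein data. It should calculate median pairwise correlations among up to 100 top detected markers per type, remembering that the RNA values are not validated cutoffs. It should then correlate estimates across 100 random marker draws. The RNA recipe uses 50 of the top 500, or 25 of 250 for OPCs, and will need scaling down to the proteins detected so that draws overlap little. Any type whose markers disagree and whose estimates change between draws should be excluded.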